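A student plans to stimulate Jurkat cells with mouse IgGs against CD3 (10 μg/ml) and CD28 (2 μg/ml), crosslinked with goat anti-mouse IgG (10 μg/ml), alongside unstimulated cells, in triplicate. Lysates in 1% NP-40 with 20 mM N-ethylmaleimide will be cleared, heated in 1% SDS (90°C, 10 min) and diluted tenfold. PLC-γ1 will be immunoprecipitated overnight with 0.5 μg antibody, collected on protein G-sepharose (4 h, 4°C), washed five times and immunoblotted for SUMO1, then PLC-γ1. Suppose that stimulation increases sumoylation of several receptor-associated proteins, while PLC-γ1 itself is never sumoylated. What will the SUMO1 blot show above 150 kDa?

A SUMO1 signal above 150 kDa could come from modified PLC-γ1, which runs at about 150 kDa before modification, or from other sumoylated proteins carried down on the beads. Since PLC-γ1 is never sumoylated here, only the second route needs considering.

The stimulating antibodies offer a possible way for that to happen. They are present only in the stimulated samples, and protein G binds both mouse and goat IgG. In a native lysate, they could bring down CD3 and CD28 complexes with their sumoylated partners, regardless of the PLC-γ1 antibody.

However, this requires the antibodies to keep hold of their antigens and the receptor complexes to stay assembled. Ten minutes at 90°C in 1% SDS unfolds the antibodies and separates those noncovalent complexes. Tenfold dilution allows the freshly added PLC-γ1 antibody to work, but the denatured, dilute components will not appreciably reassemble. Even if some stimulating IgG regained protein G binding, it would arrive without its cargo, and its chains would run near 50 and 25 kDa on a reducing gel. The same heating strips sumoylated partners from PLC-γ1 itself. N-ethylmaleimide preserves the covalent SUMO conjugates, but these remain in the supernatant and are washed away.

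The SUMO1 blot will therefore show no specific band or ladder above 150 kDa, with at most similar faint background in stimulated and unstimulated lanes. The reprobe will show comparable amounts of PLC-γ1 in both.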